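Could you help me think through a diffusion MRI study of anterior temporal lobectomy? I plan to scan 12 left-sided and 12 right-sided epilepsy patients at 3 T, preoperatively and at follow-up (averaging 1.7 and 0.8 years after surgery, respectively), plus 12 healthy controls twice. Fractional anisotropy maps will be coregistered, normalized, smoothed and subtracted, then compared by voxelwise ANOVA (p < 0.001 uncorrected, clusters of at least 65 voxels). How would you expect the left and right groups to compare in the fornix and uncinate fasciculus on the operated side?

The follow-up interval stands out, because your left group has about twice as long to degenerate, which could masquerade as an effect of side. For that to matter, anisotropy would have to keep falling substantially between about 10 and 20 months. However, the resection directly interrupts the uncinate and removes the hippocampal source of many fornix fibres, and most of the resulting Wallerian fall in anisotropy occurs within the first few months. Provided few patients are rescanned that early, both groups will be on the slow tail of the process, and any additional decline should be small beside the surgical effect and the variation between patients.

I would therefore expect a broadly mirror-image result, with clear reductions in fractional anisotropy in the ipsilateral fornix and remaining uncinate in both groups, and little change in controls. The cluster outlines will differ somewhat with 12 patients per group, but a direct comparison of the operated sides is unlikely to show a convincing difference in the size of the drop.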